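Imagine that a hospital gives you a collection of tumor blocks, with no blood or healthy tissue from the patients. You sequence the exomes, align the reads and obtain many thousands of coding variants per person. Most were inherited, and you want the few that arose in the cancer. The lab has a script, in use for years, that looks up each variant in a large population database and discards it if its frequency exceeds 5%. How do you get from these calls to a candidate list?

You might think any large database would do, since common frequencies are estimated precisely. But that precision applies only to alleles that have an entry. An allele carried by most of your patients can be missing altogether, and it will then look like a recurrent cancer mutation. Liftover losses, indel calling, coverage and quality control are all plausible reasons.

So the release matters a great deal. On GRCh38, plan for tens of percent more removals when you go from gnomAD v2.1.1 exomes to v4. The evidence for that size is narrow, and your ancestry group, build or quality filters may change it.

First, normalize the variants and attach current, ancestry-matched frequencies. Keep missing values distinct from zero, because absent does not mean rare.

Second, remove anything above the cutoff in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a local panel. Expect current exomes to do most of the work and the others to add several percent. A national panel alone is insufficient.

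Third, run identical calls through both releases and compute 100 × (new removed − old removed) / old removed. Break the gain down by variant type and by whether the old entry was missing or below the cutoff.

Fourth, look up highly recurrent survivors and final candidates in any further local resource you can obtain.

Now ask whether you removed too much. Inspect quality flags and allele numbers, especially for variants common only in gnomAD exomes, which may be artifacts. If you have unrelated normals of matching ancestry, process them identically and compare classifications. Combining databases can cost you real mutations, so review the removals when sensitivity matters.

Finally, ask whether you removed too little. For each candidate, divide the number of carriers with a variant allele fraction of 40–60% by the total number of carriers. Above one half, flag it as possibly germline. Many may earn that flag, and only matched normal tissue can confirm somatic status.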